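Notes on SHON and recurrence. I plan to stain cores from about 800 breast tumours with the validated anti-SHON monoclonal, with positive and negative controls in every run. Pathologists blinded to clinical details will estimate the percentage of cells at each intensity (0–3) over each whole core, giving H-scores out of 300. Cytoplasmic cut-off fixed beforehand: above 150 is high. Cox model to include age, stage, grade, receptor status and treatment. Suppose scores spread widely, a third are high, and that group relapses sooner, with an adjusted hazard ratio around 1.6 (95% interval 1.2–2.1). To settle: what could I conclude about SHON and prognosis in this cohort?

The main measurement concern is that intensity is judged by eye. A tumour scored 140 by one pathologist could receive 160 from another, or in another session, and so change category. With widely spread scores, however, this mainly affects the minority near the cut-off. To create a hazard ratio of 1.6, the errors would have to track recurrence independently of stage, grade and the other covariates. Blinded scorers have little opportunity to do that, and any influence of visibly aggressive morphology is largely covered by adjustment for grade. Run controls limit staining drift, while the fixed threshold prevents selection of a flattering split. The remaining error is more likely to weaken the association than to produce it.

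Cores also sample only part of each tumour. Here the measurement is an average level of expression, which a core can reasonably approximate, and sampling errors unrelated to outcome would again tend to blur the two groups together.

The supported conclusion is therefore that high cytoplasmic SHON, defined as an H-score above 150, is associated with earlier recurrence in this cohort, independently of age, stage, grade, receptor status and treatment as modelled. The high group has an estimated 60% greater hazard of recurrence, with the data compatible with an increase of about 20% to 110%. SHON is thus an adverse prognostic marker in these patients. Whether it causes recurrence, predicts treatment benefit or performs equally well elsewhere are separate questions.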